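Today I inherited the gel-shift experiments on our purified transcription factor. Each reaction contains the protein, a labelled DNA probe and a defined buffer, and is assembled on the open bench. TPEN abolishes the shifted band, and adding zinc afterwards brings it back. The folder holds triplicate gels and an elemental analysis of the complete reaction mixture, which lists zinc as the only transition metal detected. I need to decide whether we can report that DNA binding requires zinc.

I'll report the zinc requirement from the chelation and add-back as they stand. That reasoning fails in oxygenated cells, where TPEN also takes tightly bound Cu(I) by trapping it as Cu(II), and added zinc shuts down this capture as well. But it takes copper to cause that confusion, and the elemental analysis found only zinc in these reactions. Air exposure therefore doesn't matter, and a copper-selective chelator would have nothing to remove. I'll quantify the bound fraction in the untreated, TPEN and zinc-restored lanes and prepare the figure.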